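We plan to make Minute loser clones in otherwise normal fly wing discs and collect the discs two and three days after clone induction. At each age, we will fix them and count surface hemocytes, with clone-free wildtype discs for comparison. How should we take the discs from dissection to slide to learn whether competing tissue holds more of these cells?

Begin with what reaches the slide. The mean count after n washes is C(n) = S × p(n), where S is the starting number and p(n) is the fraction remaining.

At n = 0, p is 1, so mounting directly shows only S, which varies greatly among discs. After three or four gentle washes, p is small for wildtype discs, and competing discs keep more cells. With further washing, their counts fall too. One count cannot separate S from p, so we need unwashed and washed counts to estimate p(n) = C(n)/C(0).

Since the outcome is not the same in every lab, we measure this ourselves. At each age, fix reporter-labeled discs from both groups together for 30 minutes at room temperature in PBS with 4% paraformaldehyde and 0.05 M EGTA. Count after zero, four and ten gentle 10-minute washes in PBS with 0.1% Tween-20, adding four vigorous washes to test force. A larger p on competing discs, confirmed on fresh samples, supports greater retention after fixation, which is distinct from recruitment in life.

We then use one protocol for both ages and report C(0) beside C(n).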